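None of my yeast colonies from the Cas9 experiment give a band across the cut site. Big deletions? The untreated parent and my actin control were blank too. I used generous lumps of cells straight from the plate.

Probably not. With the parent and actin blank too, the PCR itself failed, most likely because too many cells inhibited it.

1. Take a barely visible speck of fresh colony, heat it in 20 µl of 20 mM NaOH at 95°C for 10 minutes, and spin.
2. Use 1 µl of supernatant per 25 µl reaction, neat and diluted tenfold, for 35 cycles. Start with the parent and both primer pairs.
3. Include purified genomic DNA. If that fails too, replace the reagents and check the cycling program. If only the lysates fail, switch to a lithium acetate/SDS extraction with ethanol precipitation.

Suspect a deletion only when a clone gives actin but no cut-site band while the parent gives both, then try primers a few kilobases farther out.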